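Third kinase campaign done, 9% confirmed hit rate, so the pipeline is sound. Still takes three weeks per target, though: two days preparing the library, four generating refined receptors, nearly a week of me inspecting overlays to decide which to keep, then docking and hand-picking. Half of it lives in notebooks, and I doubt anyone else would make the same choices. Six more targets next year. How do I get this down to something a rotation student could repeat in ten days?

Replace the week of overlays with a scripted enrichment benchmark, since that step costs the most time and is the hardest to hand over. I'd aim for this schedule:

- On days 1 and 2, gather structures, 30 to 50 diverse actives and about 50 matched decoys each, holding out some chemotypes. Prepare the screening library once and reuse it for all six targets.
- On days 3 to 5, generate receptors in parallel, capped at about 50. Cluster the complexes by interaction fingerprint and take the best-scoring member of each cluster, including singletons and unusual poses, since a close crystal overlay doesn't guarantee good enrichment.
- On day 6, dock the benchmark, rank by early enrichment, and keep three to five receptors covering complementary chemotypes. Confirm them on the held-out actives.
- On days 7 and 8, run the screen.
- On days 9 and 10, filter by hinge contact, strain and liabilities, cluster, and hand-pick from about 200 using a written checklist.

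First, replay the selection on your three finished campaigns. It should recover most of your confirmed hits, even if it chooses different receptors. Unusual poses may not help for kinases, so check how the models you rejected by eye perform. Include the unrefined crystals, because if they do as well, you can drop refinement. For targets with few known actives, fall back on cross-docking and pocket clustering.

Move the notebooks into one version-controlled script with a configuration file per target, then have the student repeat an old campaign unaided. Each question they ask reveals a rule you haven't written down.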